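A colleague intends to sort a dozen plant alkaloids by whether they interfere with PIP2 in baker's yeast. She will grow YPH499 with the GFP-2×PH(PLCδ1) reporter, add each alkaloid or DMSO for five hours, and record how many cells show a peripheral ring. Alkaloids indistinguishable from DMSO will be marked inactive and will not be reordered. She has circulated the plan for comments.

The "inactive" column could end up containing active compounds. Even neomycin would land there, because five hours at 5 mg/mL leaves the ring in normal cells. The identical treatment reduces labeling when PIP2 is partly depleted. Whether any alkaloid shares this behavior is an open question that her design cannot answer.

The essential revision is a reporter strain expressing galactose-inducible myristoylated p110α, which turns PIP2 into PIP3, paired with a kinase-dead control. She should grow both in raffinose, then induce for five hours with 2% galactose in the presence of alkaloid, matched vehicle or 5 mg/mL neomycin. Each strain needs its own vehicle baseline, since the kinase removes some rings by itself.

She should also add propidium iodide and tally rings with and without dead cells. A decrease carried only by dead cells indicates lysis. One that survives their removal could still reflect either lipid binding or membrane disturbance.

I recommend approval with these changes. She should record no detectable displacement only when neomycin works and the alkaloid permits induction, and reorder anything that affects live cells of either strain for binding and lipid assays.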